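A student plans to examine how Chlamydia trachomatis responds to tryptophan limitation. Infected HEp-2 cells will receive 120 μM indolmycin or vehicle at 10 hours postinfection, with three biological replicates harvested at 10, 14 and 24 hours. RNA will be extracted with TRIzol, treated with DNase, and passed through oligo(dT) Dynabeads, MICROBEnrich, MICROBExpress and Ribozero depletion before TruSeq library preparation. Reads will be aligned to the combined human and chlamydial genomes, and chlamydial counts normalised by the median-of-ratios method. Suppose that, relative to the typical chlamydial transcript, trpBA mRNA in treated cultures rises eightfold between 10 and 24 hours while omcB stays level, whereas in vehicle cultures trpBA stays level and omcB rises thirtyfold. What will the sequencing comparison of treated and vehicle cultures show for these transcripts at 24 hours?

The readout counts cDNA fragments that survive extraction, depletion and library preparation. Median-of-ratios normalisation on chlamydial counts then expresses each gene relative to the typical chlamydial transcript, which is the scale on which the changes are stated. Fewer bacteria in treated cultures will therefore reduce depth without making every gene appear repressed.

The four depletion steps could remove or degrade some bacterial transcripts more than others, for example through oligo(dT) binding to A-rich stretches or off-target capture by rRNA probes. However, each transcript is compared with itself after identical processing, so a consistent loss cancels. To create or erase these effects, recovery of the same transcript would have to differ between conditions by eightfold or thirtyfold relative to other bacterial messages, which is implausible. If indolmycin did nothing, both ratios would sit near one despite such losses.

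Residual genomic DNA could also supply reads, raising the apparent level of a weakly expressed gene and compressing its fold change. That background would have to approach the signal from uninduced trpBA or omcB. After DNase treatment it might trim the ratios, but it is unlikely to hide differences this large. Host reads are separated by the combined alignment.

Both groups start from the same state at 10 hours, so the 24-hour comparison should show trpBA about eightfold higher in treated cultures (log2 fold change about +3) and omcB about thirtyfold lower (about −4.9). The trpBA difference reflects induction. The omcB difference, although it will be listed as downregulation, reflects a failure to undergo the normal late rise, consistent with stalled development. Comparison with the 10-hour samples will show that its relative abundance never fell.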